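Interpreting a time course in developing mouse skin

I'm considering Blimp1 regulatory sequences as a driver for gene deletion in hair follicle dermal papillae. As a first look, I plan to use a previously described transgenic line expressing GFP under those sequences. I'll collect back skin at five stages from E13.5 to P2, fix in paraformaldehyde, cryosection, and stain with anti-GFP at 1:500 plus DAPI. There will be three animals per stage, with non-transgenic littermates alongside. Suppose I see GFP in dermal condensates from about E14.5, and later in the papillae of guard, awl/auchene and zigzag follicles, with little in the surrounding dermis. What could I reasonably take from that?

A transgenic reporter makes GFP wherever its regulatory sequences are active. Antibody staining reveals that protein in fixed sections, and non-transgenic littermates show how much signal comes from autofluorescence or nonspecific binding. Condensates and papillae are recognisable with DAPI as compact clusters beneath or within the follicle epithelium, so you can assign the signal by anatomy. GFP persists for roughly a day or more, which makes it better at showing when activity starts than when it stops.

One question is whether the transgene follows the native Blimp1 gene, since integration site or missing enhancers can alter expression. That would matter most if you were mapping endogenous Blimp1 with an uncharacterised founder. Here you have a previously described line, and you are asking whether these sequences can direct expression to papillae, which is what the GFP reports. An insertion artefact would also have to produce an orderly pattern across successive follicle waves, in a compartment where Blimp1 is known to be expressed. That is too unlikely to alter the reading of this first look.

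You could reasonably conclude that the sequences become active in dermal condensates at about E14.5, to within the spacing of your stages, and label the papillae of guard, awl/auchene and zigzag follicles with good selectivity over neighbouring dermis. The earliest condensates should belong to guard hairs, with awl/auchene following at roughly E16 and zigzag around E18 to birth.

That makes Blimp1 a promising driver for papilla deletion across these follicle types. Expect recombination to begin around or shortly after condensate formation in each wave, with protein loss following later, which suits studies of papilla maturation and function better than studies of initial induction. The result justifies moving on to the Cre line and the usual cross to a recombination reporter.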